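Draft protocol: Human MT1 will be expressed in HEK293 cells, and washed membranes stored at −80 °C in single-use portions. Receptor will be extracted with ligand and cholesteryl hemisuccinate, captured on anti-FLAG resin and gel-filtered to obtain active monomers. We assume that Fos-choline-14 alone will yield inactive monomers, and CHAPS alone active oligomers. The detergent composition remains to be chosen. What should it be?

Comments: Repeated thawing needn't concern us, since each portion is used once.

The open step asks one solution both to pull material apart and to preserve it. When those tasks fall to separate ingredients, extra preservative is not automatically safer, because it may undermine the separation.

The preserving ingredient here is CHAPS. In four- to fivefold excess over Fos-choline-14, it leaves MT1 from Pichia oligomeric or aggregated, probably still held in lipid. HEK293 membranes have different lipids, so the same outcome is only suspected, but it would drain your monomer peak while total binding looked reassuring. Start with little CHAPS and verify the result:

1. Extract membranes at 2 mg/mL protein in 0.25% Fos-choline-14 and 0.1% CHAPS. CHAPS need not form micelles of its own.
2. Use 0.1% of each on both columns. Do not taper Fos-choline-14 below the weight of CHAPS.
3. Test the presumed monomer fractions for binding, and inspect their particle size by negative-stain electron microscopy.
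4. If adjustment is necessary, vary only CHAPS, and keep the smallest amount that sustains binding in those fractions.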